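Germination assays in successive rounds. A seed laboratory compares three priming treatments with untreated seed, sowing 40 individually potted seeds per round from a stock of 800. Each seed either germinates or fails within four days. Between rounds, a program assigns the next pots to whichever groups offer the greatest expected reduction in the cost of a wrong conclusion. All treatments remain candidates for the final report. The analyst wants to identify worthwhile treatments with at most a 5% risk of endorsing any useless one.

Sowing all 800 seeds and judging once does not secure that risk. Withdrawing groups can inflate it, probably because their chance results go uncorrected. An untreated group abandoned after a poor start, for instance, flatters every treatment.

The remedy is a larger opening round. Simulate the whole procedure with identical germination rates, always using the full stock, and count runs endorsing anything. Increase the opening round by 40 seeds at a time until that fraction is 5% or less. Check power next. A threshold for ending the assay early should be tuned only afterwards.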